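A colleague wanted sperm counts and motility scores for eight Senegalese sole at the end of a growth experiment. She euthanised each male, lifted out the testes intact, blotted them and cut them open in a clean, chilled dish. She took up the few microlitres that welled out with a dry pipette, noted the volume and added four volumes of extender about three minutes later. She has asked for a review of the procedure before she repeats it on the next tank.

The procedure is sound and can be repeated as it stands. A wait before dilution is a concern when sole are stripped by pressing on the body, because urine leaves with the milt and appears to set the sperm swimming too soon. In that case the syringe should already hold extender, as even a short delay reduces motility and keeping time.

These samples came from testes that were removed whole and blotted before cutting. The sperm never passed through the pore or met urine, so three minutes in the cold does not carry that penalty. Measuring first is reasonable, and it gives her a direct reading of a very small volume.

She should continue to keep water off the instruments and cap the tubes against evaporation. For motility, she can activate 1 µL in about 20 µL of seawater and take three replicate readings at a fixed time. Counts should be multiplied by five to correct for dilution. Her report should describe the sperm as testicular, since their maturity may differ from that of stripped sperm.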